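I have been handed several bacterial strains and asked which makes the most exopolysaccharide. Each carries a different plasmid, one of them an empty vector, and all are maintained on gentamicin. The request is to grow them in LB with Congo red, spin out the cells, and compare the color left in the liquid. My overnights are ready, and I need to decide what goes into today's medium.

My habit would be to add gentamicin to everything, but it can precipitate Congo red. After spinning, I would mistake that lost dye for polysaccharide binding. Could a matching blank rescue me? I cannot count on it, since cells may change the precipitation and I would still have less soluble dye to measure.

So selection ends with the overnights. I will pellet them, resuspend in plain LB, and inoculate at equal densities into LB with 40 µg/mL dye. Neither cultures nor controls get gentamicin. After static growth, I will break up pellicles, centrifuge, and read at 490 nm against LB. Percent bound is 100 × [1 − (S − B)/C], using my sample (S), dye-free culture (B), and cell-free dye medium (C). If growth differs, I will normalize to biomass.

My remaining worry is plasmid loss, so I will compare endpoint colony counts with and without selection. I have no figure for how much dye gentamicin removes, but incubating and spinning sterile dye medium with and without it will show me whether it interferes.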